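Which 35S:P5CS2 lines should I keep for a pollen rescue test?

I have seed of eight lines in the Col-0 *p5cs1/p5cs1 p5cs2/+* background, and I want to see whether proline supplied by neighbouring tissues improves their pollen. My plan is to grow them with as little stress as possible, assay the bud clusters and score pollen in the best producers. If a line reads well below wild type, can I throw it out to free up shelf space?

Best answer:

You would be throwing out usable plants. Low inflorescence proline is what this construct gives in that Arabidopsis mutant on plain water, even when the young plants had plenty. Mild salt brings it back to around the level in unstressed wild type.

Water with 100 mM NaCl two times a week, beginning at the onset of flowering and carrying on until you finish. Put wild-type and untransformed mutant plants on that schedule too, or you could mistake a response to salt for something the transgene did.

The likely explanation is that the transgene is silenced around flowering and salt relieves this, although salt might instead change proline metabolism or transport. You get the proline back either way.

As for the pollen, salt does not evidently aggravate the defects, and it does not cure them. Roughly half the grains stay defective. What you gain is a negative result that cannot be blamed on low proline in the flowers as a whole. Hold on to all eight lines and have the solution ready when they begin to flower.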